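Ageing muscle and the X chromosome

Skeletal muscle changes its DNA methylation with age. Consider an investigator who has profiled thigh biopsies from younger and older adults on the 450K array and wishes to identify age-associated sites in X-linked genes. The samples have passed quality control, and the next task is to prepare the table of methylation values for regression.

A sequence variant beneath a probe can alter its signal, so analysts discard probes named in published polymorphism lists. Such a list protects only the chromosomes it covers. The Chen 2013 polymorphic list flags no X or Y probes, even though the same publication's cross-reactive list flags both. Multiplying an array-wide exclusion rate by the number of X probes can thus suggest extensive cleaning where none has occurred.

The correct procedure is to look up each listed probe in the manifest, remove duplicates and total the entries by chromosome, repeating this for every list. An empty X category indicates absent coverage, whereas a nearly empty Y category may be accurate. Select a recent annotation that includes X, ideally assessing the five terminal bases and the extension site. A minor allele frequency cutoff of 1% should cost around 150–180 X probes, or 1–2%.

This range is only a guide, because definitions differ and the number truly affected is unknown. Count afresh for each annotation or array, and publish the version, cutoff and removals.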